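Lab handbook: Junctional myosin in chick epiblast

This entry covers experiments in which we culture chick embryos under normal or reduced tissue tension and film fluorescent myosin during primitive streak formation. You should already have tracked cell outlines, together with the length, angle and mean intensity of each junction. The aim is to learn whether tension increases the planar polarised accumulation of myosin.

1. Synchronise the movies to the onset of tissue movement, and verify the timing against an event your manipulation leaves alone. Match reporter levels and microscope settings, because differences in stage or brightness can resemble recruitment.

2. Plot cell elongation, cell orientation and junction orientation through time. Tension turns junctions, so wherever the groups differ, a score tied to embryonic axes can change without any added myosin. A 30° misalignment halves a projected score.

3. Fit I(θ) = m + a·cos2θ + b·sin2θ to each cell's mean junction intensities in each frame, with θ measured from the anteroposterior axis. Using both terms captures enrichment in any direction.

4. Compute A = √(a² + b²) for each cell, and only then average. This step matters most, because A is unchanged by rotation, whereas averaged coefficients shrink when cells point different ways.

5. Test recruitment by comparing A and dA/dt over time. Count embryos as replicates, since neighbouring cells are not independent. Compare mean junctional density as well, to catch uniform gains.

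6. Measure alignment separately as |δ|, where δ = ½·atan2(−b, −a) is the enriched junctions' deviation from the mediolateral axis. Plot A·cos2δ beside A. A gap found only in the projected curves suggests reorientation.

7. Shuffle intensities among each cell's junctions and refit, for each group. Noise inflates A, particularly in dim movies, and this estimates the floor.

8. Compare rates of length and intensity change on junctions parallel to the tension. Stretch-induced enrichment predicts faster density gain than in relaxed embryos of the same stage, while equal density suggests compensated dilution. Published findings vary, so run this check in our tissue.

9. Report confidence intervals, because small effects can escape detection. Projection is still suitable if orientation distributions match, or if you want to know how much polarity lies along a body axis.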